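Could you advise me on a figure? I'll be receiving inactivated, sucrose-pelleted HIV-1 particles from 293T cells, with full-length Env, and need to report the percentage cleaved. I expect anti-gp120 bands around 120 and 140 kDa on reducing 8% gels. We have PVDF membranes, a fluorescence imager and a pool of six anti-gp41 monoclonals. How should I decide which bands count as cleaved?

Your percentage depends on seeing a protein both before and after processing, and a reagent that sees one version well may overlook another. Botanists meet this with phloroglucinol, which mainly stains one component of lignin. Anthers can barely stain yet retain lignin, probably because its composition has changed.

Your pool could mislead similarly. Anti-gp41 cocktails can light up free gp41 while missing uncleaved gp160, which can run near 140 kDa. Nobody knows why, and the evidence comes from one clone. If you took that blank to mean two gp120 glycoforms, you would inflate cleavage by the upper band's whole share.

Regard that band as probable precursor. Check that your strain has the epitope for 2F5, which binds the membrane-proximal external region, and blot at 2 µg/ml alongside known gp160 and Env-free particles. Faint specific staining confined to the upper band of the pair supports precursor. A blank means nothing unless comparable control gp160 shows.

For support, complete PNGase F digestion should leave anti-gp120 products near 60 and 90 kDa, and GNA lectin should favour the undigested upper band. Then estimate cleavage as lower/(lower + upper), using unsaturated, background-subtracted anti-gp120 signals.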